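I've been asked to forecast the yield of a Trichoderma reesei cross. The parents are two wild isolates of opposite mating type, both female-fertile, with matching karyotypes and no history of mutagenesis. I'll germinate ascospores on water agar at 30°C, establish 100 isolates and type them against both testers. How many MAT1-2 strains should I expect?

Female sterility stops many crosses in this species, but neither of these parents has it.

I am predicting a ratio among survivors, though, and that can mislead if one allele travels with something lethal. Mutagenized, rearranged RutC30 gives only about a quarter MAT1-2 with its usual partner, probably because certain spores die, and that cross has to be sized from its own overall frequency.

For the same concern to apply, I'd need a parent with mutagenic damage or mismatched chromosomes. Mine are wild and their karyotypes agree, which is just where 1:1 is the reasonable default. I'll forecast about 50 MAT1-2 strains, with ordinary sampling variation of roughly 40 to 60, and run the 100 isolates as planned.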